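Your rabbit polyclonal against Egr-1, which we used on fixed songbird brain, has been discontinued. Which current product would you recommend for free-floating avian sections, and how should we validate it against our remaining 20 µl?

I'm not the supplier and can't confirm current stock, but if you used Santa Cruz C-19 (sc-189), I would first trial a rabbit monoclonal such as Cell Signaling's 15F7, which lets you keep your secondary. Treat its avian reactivity as unconfirmed. Before buying, ask for an epitope comparison with your species, and favor any available antibody with convincing staining in recent songbird papers.

1. Reserve 10 µl of the old stock. At 1:2,000, the other half makes 20 ml, enough for about 40 small wells.
2. Titrate the candidate at 1:250, 1:1,000 and 1:4,000 on stimulated tissue for 24 to 48 hours at 4°C. If it is weak, try pH 6 citrate at 80°C for 20 to 30 minutes.
3. Compare both antibodies on adjacent sections from at least three playback and three silent birds, including a no-primary control.
4. Look for nuclear staining, induction in NCM and CMM, and little in Field L2. Compare absolute counts as well as fold induction.
5. Support specificity with a Western blot showing an inducible band, if you have frozen tissue.

If it fails, try a polyclonal against the conserved C-terminus, or in situ hybridization with collection at 30 minutes. Use one antibody throughout each experiment, since sensitivities will differ.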